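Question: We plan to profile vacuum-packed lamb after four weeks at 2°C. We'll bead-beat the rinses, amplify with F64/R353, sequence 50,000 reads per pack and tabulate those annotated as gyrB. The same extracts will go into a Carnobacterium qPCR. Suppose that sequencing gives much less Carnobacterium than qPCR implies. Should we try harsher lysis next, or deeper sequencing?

Best answer: Between your sequencer and your table, some material is set aside, yet the table is meant to describe everything. Whenever a cleanup takes more from some members of a mixture than from others, the remainder misrepresents the mixture, however much of it you collect.

Western blotters meet this when they spin debris out of detergent-free worm homogenates. Membrane-bound protein goes down too, in amounts that can differ between genotypes, so a protein that has merely moved appears depleted.

Your pellet is the pile of reads not labelled gyrB. In Firmicutes, these primers also copy its paralogue parE, which accounts for 70–95% of Carnobacterium reads. Dropping it cuts that count roughly 3- to 20-fold, while Proteobacteria lose nothing. Depth won't change this, and lysis can't explain a disagreement within one extract.

Try reanalysis first. Build a reference containing both genes from several genomes per expected species, and assign the reads against them together. Divide each species' gyrB plus parE reads by all reads of both genes in the sample. Don't halve anything, since pooling doesn't inflate these species in practice. Then multiply the proportion by total bacterial load and compare it with qPCR again, expecting only semiquantitative agreement.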